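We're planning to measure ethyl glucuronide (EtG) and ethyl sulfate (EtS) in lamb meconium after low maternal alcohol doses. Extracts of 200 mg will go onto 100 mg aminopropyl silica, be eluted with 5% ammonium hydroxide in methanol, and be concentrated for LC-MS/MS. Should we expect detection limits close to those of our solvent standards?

You would be concentrating a complex material while judging performance from a clean solution. A step that gathers the target also gathers substances like it, and these can hamper detection. Algal researchers meet this when enzymes fail to detect a sugar polymer in concentrated culture medium, possibly because related polymers inhibit them. Chromatographic purification restores the signal.

Your eluent is the unselective step. It recovers standards almost completely but brings large interferences out of human meconium. I suspect lamb meconium will do likewise, worsening your limits and making lightly exposed animals look unexposed.

Start from what works for human samples. Ammonia in acetonitrile (5:95, from 25% ammonium hydroxide) releases EtS and leaves EtG and impurities behind. Only then wash with 1% formic acid in methanol, which removes impurities but spares EtG. Rinse with methanol, dry for three minutes, and collect EtG with 3% acid. Use 1 mL throughout, and evaporate the fractions separately. Assay every fraction from spiked lamb meconium, and weaken the acid wash if EtG appears in it.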